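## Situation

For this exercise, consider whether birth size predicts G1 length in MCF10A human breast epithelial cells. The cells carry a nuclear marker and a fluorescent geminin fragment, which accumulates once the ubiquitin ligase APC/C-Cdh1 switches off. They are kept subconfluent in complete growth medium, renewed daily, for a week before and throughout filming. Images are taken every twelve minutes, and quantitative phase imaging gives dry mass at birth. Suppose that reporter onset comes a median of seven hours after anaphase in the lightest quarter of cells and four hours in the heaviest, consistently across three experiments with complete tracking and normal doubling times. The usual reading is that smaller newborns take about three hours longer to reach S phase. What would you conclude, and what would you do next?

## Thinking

Let's start with what the clock measures. Geminin accumulation reports APC/C-Cdh1 switching off, which is a step away from DNA synthesis itself. Could those events separate enough to explain three hours? They can come apart under stress or drug treatment, but in normally cycling MCF10A cells they are known to be closely coupled. These cultures are subconfluent, regularly fed and doubling normally, so I see nothing to suggest that the coupling has failed.

What about detection? A small cell might make less fluorescent protein and cross a threshold later. But it also generally has a smaller nucleus in which to concentrate that protein, and the signal rises from a very low level once degradation stops. Fluorophore maturation adds a similar delay in both groups. I could imagine a modest timing bias, but hardly one that accounts for seven hours against four.

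Could we be sorting cells by something the reporter itself influences? Dry mass comes from phase imaging, independently of fluorescence, and is much less sensitive to spreading than area would be. Losing slow cells could distort the medians, but tracking is complete. Twelve-minute sampling puts fifteen frames across the difference, and the result holds in three experiments. A week in steady conditions also argues against a passing response to starvation or crowding.

Then there is the possibility that light newborns inherit something else, such as more p21 from a stressed mother, which lengthens G1. That could be true, and it would matter if we claimed that cells sense their mass. Our question is whether birth size predicts G1 length, though, and a shared cause would leave that prediction intact.

So I am fairly confident in the usual reading: under these conditions, the lightest quarter of newborns take about three hours longer to reach S phase than the heaviest. I would plot time to reporter onset against birth mass for all the cells already tracked, showing each experiment, and write up the result without adding another experiment.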